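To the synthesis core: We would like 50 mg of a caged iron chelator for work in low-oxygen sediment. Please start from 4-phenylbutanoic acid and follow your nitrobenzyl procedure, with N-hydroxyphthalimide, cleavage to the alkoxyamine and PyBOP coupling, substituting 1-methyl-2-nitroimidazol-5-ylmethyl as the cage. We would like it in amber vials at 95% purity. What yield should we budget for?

Any quote based on our existing procedure would assume that swapping a substituent leaves every intermediate serviceable. Compounds with the same reactive group can differ greatly in how well they keep, and one that perishes midway limits the entire sequence.

Your substitution produces such a compound. The nitrobenzyl alkoxyamine couples in roughly 60–90% yield, but its nitroimidazolyl counterpart is unstable, by a mechanism that remains unknown. Our usual figure would probably overstate your return badly, however simple the acid.

We propose making 4-phenylbutanohydroxamic acid first and then attaching the cage. We would deprotonate it with sodium hydride in dry DMF (−5 °C, 20 minutes), add the chloromethyl nitroimidazole under containment for alkylators, and stir for 18 hours at room temperature. Batches would be small and never heated, given the runaway hazard. The precedent for this step is 70–85%, but it rests on a single cinnamic scaffold. We will quote firmly after a pilot with 1.0–1.1 equivalents each of base and chloride, whose product should show an oxygen-bound methylene by carbon NMR and no ferric chloride colour.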